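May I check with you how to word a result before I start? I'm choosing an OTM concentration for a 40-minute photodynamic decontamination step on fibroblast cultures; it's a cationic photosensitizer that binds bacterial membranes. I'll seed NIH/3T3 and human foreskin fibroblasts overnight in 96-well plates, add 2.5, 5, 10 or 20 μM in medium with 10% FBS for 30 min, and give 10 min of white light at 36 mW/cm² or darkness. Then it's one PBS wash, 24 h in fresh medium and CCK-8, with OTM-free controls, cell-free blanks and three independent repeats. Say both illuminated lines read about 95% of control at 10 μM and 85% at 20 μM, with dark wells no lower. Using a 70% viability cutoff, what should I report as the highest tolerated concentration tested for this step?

A photosensitizer does most of its damage while the light is on, because the singlet oxygen and radicals it makes are very short-lived. Your cells get 30 minutes to take up OTM, then 36 mW/cm² for 600 seconds, which is 21.6 J/cm², with the compound still present. CCK-8 reads dehydrogenase activity a day later, long enough for both immediate membrane damage and most of the ensuing apoptosis to show up as lost signal.

I do pause at the wash, since a cationic compound left on for a day could accumulate in cells and be more toxic than it is over 40 minutes. But that would only change your answer if the real procedure left OTM on the cultures. You're choosing a concentration for a 40-minute step, and the assay reproduces that exposure. Washing doesn't undo injury already done, and any OTM the cells retain has the full 24 hours to act. So the wash belongs in the design, and a continuous exposure would measure a treatment you aren't giving.

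That leaves the numbers. Both illuminated lines read about 85% at 20 μM, which is 15 points above your cutoff, and the dark wells are no lower. The highest tolerated concentration tested is therefore **20 μM**. The dip from 95% to 85% may be the beginning of a dose response, but it passes the criterion you set. Keep the word "tested", since your series ends before reaching the limit.

I'd word it like this, adding the mean and SD of the three repeats for each line: "The highest tolerated OTM concentration tested was 20 μM (viability cutoff 70%). After a 30 min incubation in medium with 10% FBS, 10 min of white light (21.6 J/cm²) and washout, NIH/3T3 and human foreskin fibroblasts retained approximately 85% of control viability by CCK-8 at 24 h."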